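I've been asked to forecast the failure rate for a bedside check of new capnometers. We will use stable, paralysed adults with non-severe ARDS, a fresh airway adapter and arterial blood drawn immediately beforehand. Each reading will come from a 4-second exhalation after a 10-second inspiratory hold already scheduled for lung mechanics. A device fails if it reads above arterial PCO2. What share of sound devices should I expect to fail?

The rule takes an inequality that usually holds in continuous running and imposes it after a stop. If one value trails another partly for want of time, the margin can vanish during a wait, and the order can even reverse if it is heading towards some higher level.

Exhaled PCO2 normally trails arterial by about 11 mm Hg in ARDS, which would suggest very few failures. During the hold, though, alveolar gas probably mixes and heads towards venous PCO2, which is higher than arterial. We would be sending back instruments for reporting correctly.

I mustn't count on fixed dead-space dilution to preserve the margin. This hold and expiration use up essentially the entire average gap, even in non-severe ARDS, and the first exhalation comes out 1–2 mm Hg above arterial with a standard deviation of about 3. Assuming roughly normal errors, around two thirds of sound devices would fail, although the underlying evidence is modest. I'll recommend dropping the rule and testing accuracy with certified calibration gas. For post-hold readings, I'll describe anything from about 5 below to 8 above arterial PCO2 as expected.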